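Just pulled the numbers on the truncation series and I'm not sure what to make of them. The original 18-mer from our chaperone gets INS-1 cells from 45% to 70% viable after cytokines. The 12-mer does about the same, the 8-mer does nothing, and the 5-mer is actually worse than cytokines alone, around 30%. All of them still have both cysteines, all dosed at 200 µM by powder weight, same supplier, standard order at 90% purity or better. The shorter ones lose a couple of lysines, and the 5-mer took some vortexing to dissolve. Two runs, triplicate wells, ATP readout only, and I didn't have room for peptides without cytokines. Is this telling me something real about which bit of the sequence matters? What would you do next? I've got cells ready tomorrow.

It may be partly real. The 12-mer probably retains what you need, but you can't yet say that the missing residues form an active motif, because shortening also changed charge, solubility and the position of the ends.

For the 8-mer, my first guess is that losing the lysines reduced uptake or solubility. Faster degradation is next, since a standard order usually leaves the ends uncapped. The 5-mer looks toxic in its own right, possibly through aggregation, given how it dissolved. If truncation left a cysteine at a free end, I'd suspect that at least as much, because a short peptide with terminal cysteines can protect when capped yet damage cells when uncapped. Peroxide from thiol oxidation is a plausible but unproven reason. Check the 5-mer and 8-mer certificates for H-Cys or Cys-OH. Impurities could contribute, and dosing by powder weight can put concentrations off by 20 to 40%, though that alone is unlikely to explain the pattern.

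Tomorrow, run all four at 50, 100 and 200 µM, with and without cytokines, in triplicate. Use the inner wells of two plates, each with untreated, vehicle and cytokine-only controls. Make fresh stocks, dissolving the 5-mer in a little DMSO just before use if necessary, since DMSO slowly oxidises thiols, and match it across wells at 0.2% or less. Add extra top-dose 5-mer wells with about 500 U/mL catalase, and look for precipitate before reading. Take some medium for LDH before the ATP assay, because cytokines can lower ATP in INS-1 cells without killing them.

If the 5-mer kills on its own, leave it out of the mapping for now. Particles would point to aggregation, and catalase rescue to peroxide, though a lack of rescue wouldn't clear the free ends. If the 12-mer protects dose-dependently in both assays and the 8-mer is harmless but inactive, the boundary is worth pursuing.

I'd then order the 12-mer and 8-mer acetylated and amidated, at 95% purity, as acetates with measured peptide content. If the 5-mer has a terminal cysteine, order it capped too and compare both forms before writing off that sequence. Add a cysteine-to-serine 12-mer, a scrambled 12-mer and an 8-mer with lysines added back, all capped. Recovery with capping alone suggests stability or end effects, recovery with lysines suggests charge, and neither points to the other deleted residues.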